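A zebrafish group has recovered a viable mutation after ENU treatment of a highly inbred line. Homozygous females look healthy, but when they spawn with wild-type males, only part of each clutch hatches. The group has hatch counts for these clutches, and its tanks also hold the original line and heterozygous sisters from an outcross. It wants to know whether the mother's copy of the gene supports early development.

The usual comparison, mutant against founder, assumes a fertile founder. Yet hatching equals early survival multiplied by subsequent survival. Inbreeding can lower the first factor and the mutation the second, giving similar products. Heterozygous sisters mask recessive background defects, so comparing only with them can overstate the effect. Therefore, run both controls and separate the factors by staging timed embryos. Compare cleavage stages with and without the founder's arrest class, excluded from every group. Controls that converge while mutants lag support a maternal effect. Coinciding arrests require outcrossing or rescue. This reasoning comes from flies, so check your own founder.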